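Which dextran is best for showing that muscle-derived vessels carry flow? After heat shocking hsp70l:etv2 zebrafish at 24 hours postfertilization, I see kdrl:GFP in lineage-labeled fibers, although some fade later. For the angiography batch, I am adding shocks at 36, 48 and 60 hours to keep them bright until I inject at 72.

Use a high-molecular-weight dextran in a spare color, but drop the added shocks. Etv2 normally acts briefly, and four inductions 12 hours apart should leave essentially no ectopic kdrl:GFP, while one gives plenty. Your fading fibers may be reverting or dying. Shock once and inject many embryos, since only a few percent of fibers join working vessels. The evidence on repetition is qualitative, so compare one, two and four shocks alongside heated siblings lacking inducible etv2. Human cultures differ and merit testing with days of continuous ETV2, with and without withdrawal.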